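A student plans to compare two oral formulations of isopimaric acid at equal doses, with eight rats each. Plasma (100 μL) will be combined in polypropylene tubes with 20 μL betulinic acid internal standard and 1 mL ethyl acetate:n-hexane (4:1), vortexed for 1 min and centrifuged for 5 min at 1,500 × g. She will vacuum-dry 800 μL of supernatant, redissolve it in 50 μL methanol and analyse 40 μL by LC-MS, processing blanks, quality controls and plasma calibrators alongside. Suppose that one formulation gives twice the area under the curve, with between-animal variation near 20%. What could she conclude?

I first wonder whether one minute of extraction is enough for an acid that probably binds tightly to albumin. It is mostly ionized at plasma pH, but its large hydrocarbon skeleton should still favour the organic phase, and ethyl acetate disrupts protein binding. With about ten volumes of solvent per volume of plasma, a distribution ratio of only 1 would give roughly 90% recovery, and even 0.2 would give about two thirds. Vortexing makes fine droplets that exchange solute within seconds, so the time seems adequate.

Could anything saturate? Even at a generous 10 µg/mL, the sample contains just 1 µg of analyte, far below what 1 mL of solvent or 50 µL of methanol can dissolve. Taking 800 µL of the upper layer and injecting 40 of the final 50 µL delivers roughly 60% of the extracted material. These fractional losses also apply to the calibrators and internal standard. To invent a twofold difference, recovery would have to be halved in one group specifically, which is implausible in small plasma samples from similar rats. Random extraction scatter is already included in the 20% variation.

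I also consider the 40 µL methanol injection, which could broaden peaks. A compound this hydrophobic normally needs a mobile phase rich in organic solvent, so the mismatch should be modest, and the quality controls would reveal trouble.

With eight rats per group and 20% variation, the standard error of the log ratio is about 0.10, against an observed log ratio of 0.69. That gives a rough 95% confidence interval of 1.6 to 2.5. Provided the quality controls pass and sampling covers most of both curves, I think she can conclude that this formulation gives about twice the systemic exposure, meaning about twice the relative oral bioavailability at this dose. Absolute bioavailability would require an intravenous comparison.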